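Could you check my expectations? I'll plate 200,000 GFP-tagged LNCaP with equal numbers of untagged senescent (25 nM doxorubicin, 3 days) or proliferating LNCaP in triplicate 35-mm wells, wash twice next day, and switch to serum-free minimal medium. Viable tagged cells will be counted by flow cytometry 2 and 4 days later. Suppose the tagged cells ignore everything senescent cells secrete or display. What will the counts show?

If the tagged cells ignore senescent signals, their neighbours could still matter by competing for nutrients. That would require the proliferating neighbours to drain the medium much faster. However, 400,000 cells in roughly 2 mL is a modest load, LNCaP divide slowly and slow further without serum, and senescent cells remain large and metabolically active. Consumption should therefore be similar over four days. Both groups also start with the same number of tagged cells and receive the same washes.

Expect about the same viable GFP-positive count in both conditions on days 2 and 4, within replicate scatter, with little growth or some decline in each.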